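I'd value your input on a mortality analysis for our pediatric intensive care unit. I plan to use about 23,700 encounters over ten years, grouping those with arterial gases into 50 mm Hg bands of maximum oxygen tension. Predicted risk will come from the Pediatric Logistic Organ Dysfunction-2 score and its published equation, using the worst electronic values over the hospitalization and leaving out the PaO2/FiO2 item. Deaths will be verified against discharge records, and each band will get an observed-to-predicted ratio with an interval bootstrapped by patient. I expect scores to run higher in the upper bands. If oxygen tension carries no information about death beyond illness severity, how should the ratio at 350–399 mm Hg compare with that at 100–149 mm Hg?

Equal ratios would be expected if the equation were right, or wrong by the same factor, at every level of severity. You cannot assume either. It was fitted in other units, and you are changing its inputs by dropping an item and taking the worst electronic values over the whole hospitalization, which can capture artifacts and terminal deterioration. Since your upper bands have higher scores, any miscalibration that varies with score will look like an oxygen effect.

For illustration, suppose that children predicted at 4% actually die at 2%, while those predicted at 40% die at 36%. Bands dominated by these two groups would have ratios of 0.5 and 0.9 with no contribution from oxygen. Bootstrapping will not remove that difference.

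Refit mortality against the score in your own encounters with arterial gases, allowing curvature, and check calibration across the range. The two ratios should then both be near 1, provided the score captures severity adequately. With the published equation, they need not match, and the ratio at 350–399 mm Hg could be higher or lower even if oxygen tension adds nothing.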